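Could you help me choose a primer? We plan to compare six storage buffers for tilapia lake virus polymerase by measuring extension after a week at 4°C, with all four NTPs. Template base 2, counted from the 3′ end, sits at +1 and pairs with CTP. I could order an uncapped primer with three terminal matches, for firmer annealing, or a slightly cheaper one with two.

Think about what else will be trying to enter the site where that primer must end. Components that perform separately can interfere when they draw on one limited space. Yeast engineers find that several enzymes anchored on fat droplets can make less product than the best one anchored alone, probably because they crowd the surface.

Your limited space is +1, and its other user is CTP. The polymerase keeps base 3 in a pocket of its own, so a third match leaves the primer poorly positioned. It gives some product with ATP and UTP, but nothing detectable with CTP included, probably because the nucleotide wins. You could conclude that all six buffers ruin the protein.

Order the two-match primer. With a template held this rigidly, ending opposite the +1 base counts for more than firm annealing. Before starting the storage week, try it on fresh enzyme without CTP, with CTP and with the full mix. Don't rely on unprimed synthesis to show that a sample is alive, as active enzyme gives none detectably. Check any blank sample with a dinucleotide complementary to the first two template bases.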